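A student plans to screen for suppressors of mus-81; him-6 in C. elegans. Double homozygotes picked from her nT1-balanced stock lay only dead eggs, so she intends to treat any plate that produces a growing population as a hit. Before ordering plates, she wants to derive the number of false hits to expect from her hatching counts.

Expected background hatchlings equal eggs laid times baseline viability. Her counts estimate that viability only for mothers descended from nT1 carriers, and a parental balancer can matter after it has segregated away. Derived from mus-81/hT2; him-6, this genotype gives about 15–20% viability and can propagate. Growth therefore need not indicate suppression, and her counts cannot establish a zero false-hit rate. She should rebuild over hT2, score eggs from first-generation homozygotes, and measure how often unmutagenized, genotyped lines keep growing. Because the discrepancy remains unexplained, her controls must share the screening stock's history.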